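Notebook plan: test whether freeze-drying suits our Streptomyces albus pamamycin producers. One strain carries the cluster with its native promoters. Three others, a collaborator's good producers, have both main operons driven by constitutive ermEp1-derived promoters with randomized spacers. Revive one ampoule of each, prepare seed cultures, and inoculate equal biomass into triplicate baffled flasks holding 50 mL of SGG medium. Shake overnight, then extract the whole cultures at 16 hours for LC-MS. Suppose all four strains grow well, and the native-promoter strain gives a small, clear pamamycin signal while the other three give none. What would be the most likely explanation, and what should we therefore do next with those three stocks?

Three good producers falling silent after freeze-drying does suggest damaged stocks. Pamamycin burdens its producer, so revival could favor cells that have lost or disabled the cluster, and those would grow well. But nonproducers would have to take over almost completely in three separate ampoules, since even a modest surviving fraction of a strong producer should register by LC-MS. A shared unstable construct could do that, although it asks a lot of one revival.

Your native strain shows that the medium permits production and that extraction and detection work. Extracting whole cultures covers product retained in the mycelium. Altered expression could shift the homologue distribution, but would hardly erase every familiar homologue.

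The weaker assumption is that constitutive promoters must deliver product at least as early as native ones. That label does not guarantee constant activity through growth, and these variants have randomized spacers and drive operons removed from their normal regulation. Their output could build mainly as growth slows, with the slower operon setting the onset. Being a good producer presumably describes the titer after several days, which says little about hour 16. Equal inocula do not ensure equal physiological age either.

Does that fit the pattern? The native signal is itself small, as expected near the start of production, so a lag of just a few hours could leave the others below detection. All three share a promoter design, so one common delay would explain all three blanks. Nor does your plan include undried cultures to show that they ever produce this early.

Most likely, 16 hours is too early for the engineered strains. I am fairly confident, though the delay is unproven. Keep all three stocks and repeat the cultures with sampling at 16, 24, 48, 72 and 96 hours, running each beside the same strain from a stock that was never freeze-dried. Judge preservation by those paired production curves.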